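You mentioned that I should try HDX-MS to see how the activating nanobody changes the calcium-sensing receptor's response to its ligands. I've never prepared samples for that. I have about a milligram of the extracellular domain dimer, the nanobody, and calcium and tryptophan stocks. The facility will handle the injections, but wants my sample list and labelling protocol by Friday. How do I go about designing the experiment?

I would compare four conditions, each with and without nanobody: no added ligand, calcium, tryptophan, and both. Start with 10 mM calcium and 1 mM tryptophan in 20 mM HEPES, 150 mM NaCl, pH 7.4, avoiding phosphate. Dialyse the receptor first, although some copurified ligand may remain.

Prepare receptor at 10 µM protomer and incubate with its ligands for 30 minutes first, since an activating nanobody might close the empty cleft and slow their entry, even from a distant epitope. Then add 20 µM nanobody where needed, and equilibrate for 30 minutes. That suits a Kd around 10 nM or tighter, so add more for weaker binding. Dilute 5 µL into 45 µL of matching D₂O buffer containing the same calcium and tryptophan. Label at 20 °C for 10, 100, 1000 and 10,000 seconds in triplicate. These 96 injections need roughly 0.35 mg. If instrument time is tight, drop the tryptophan-only pair.

Quench with an equal volume of ice-cold 4 M urea, 0.4 M TCEP and 200 mM glycine, checking that the mixture reaches pH 2.5. Include undeuterated and maximally deuterated controls.

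Send 100 µg ahead for peptide mapping, because disulfides and glycans may limit coverage. If they do, ask about longer reduction or an acid-active PNGase. Compare each ligand's protection with and without nanobody. If the nanobody alone reproduces it, that suggests it stabilizes the active state, so a protected cleft need not be occupied. If time allows, check whether order matters by repeating the both-ligand condition with nanobody added first.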